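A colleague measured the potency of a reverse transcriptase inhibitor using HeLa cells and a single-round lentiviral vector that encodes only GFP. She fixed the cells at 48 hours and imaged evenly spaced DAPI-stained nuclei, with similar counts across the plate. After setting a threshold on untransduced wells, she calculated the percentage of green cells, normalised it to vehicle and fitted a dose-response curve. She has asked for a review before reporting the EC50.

Her analysis is sound. Percent GFP-positive undercounts infection when a virus fuses cells and then kills them, leaving attached syncytia that no longer fluoresce. Such experiments need syncytia scored separately from the nuclear stain. Her vector encodes only GFP, so transduced cells make no viral fusion protein, and the regular spacing and steady counts of nuclei fit an unfused, surviving monolayer. Searching for nuclear clusters would add nothing useful. She should report the EC50 as fitted, with its confidence interval and the cell counts.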